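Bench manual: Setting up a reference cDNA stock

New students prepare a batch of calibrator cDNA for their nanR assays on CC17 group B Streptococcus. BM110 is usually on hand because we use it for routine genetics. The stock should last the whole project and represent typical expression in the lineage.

Relative expression values arise by comparison with this stock, so its source matters. About 91% of CC17 isolates have SagCOH1II, which restricts incoming DNA and elevates nanR through methylation. BM110 lacks it, gaining easy transformation but expressing nanR like a deletion mutant.

1. Identify carriers by PCR and a methylation-blocked digest, since lineage cannot establish carriage.
2. Prepare the stock from a confirmed carrier, since carriers are typical.
3. Run BM110 alongside it as the low control, and check that other noncarriers match, since evidence on them is limited.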